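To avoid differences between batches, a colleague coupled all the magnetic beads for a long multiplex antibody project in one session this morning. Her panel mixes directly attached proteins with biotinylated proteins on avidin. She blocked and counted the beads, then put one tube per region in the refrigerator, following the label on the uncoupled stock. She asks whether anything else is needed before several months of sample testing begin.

Yes, she should split each region into single-run aliquots and freeze them now at −80°C, protected from light. Ordinary storage buffer suffices without glycerol, even for avidin-captured antigens. Each aliquot is thawed only once.

The label describes bare beads. Attached proteins, especially biotinylated ones, can become unstable over refrigerated weeks, raising some signals and lowering others beyond what one correction factor can fix.

Support for prolonged freezing is limited. She should keep one set chilled, confirm tomorrow that thawed beads match it, monitor control serum on each plate and finish within six months.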